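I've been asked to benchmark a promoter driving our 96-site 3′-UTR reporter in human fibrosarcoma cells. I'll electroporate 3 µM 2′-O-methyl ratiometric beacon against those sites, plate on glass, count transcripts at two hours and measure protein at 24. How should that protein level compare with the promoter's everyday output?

Every cell I measure will have lived with a label attached to the thing being measured. Labels can change living targets, and replicates just repeat the change. A genetic line used to mark fly neurons can apparently shorten their branches, possibly through toxicity, in brain after brain.

My label is the beacon, and its known effect here is upward, probably through transcript stabilisation. I should expect a high reading that flatters the promoter.

These beacons raise mRNA and protein in this line at 1.6 µM and above, although detection levels off by 0.4 µM. I'll titrate against single-molecule FISH and take the lowest plateau dose, likely 0.4–0.8 µM. Separately, I'll check mRNA by RT-qPCR and protein by flow cytometry, at two and 24 hours, against cells electroporated without probe.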